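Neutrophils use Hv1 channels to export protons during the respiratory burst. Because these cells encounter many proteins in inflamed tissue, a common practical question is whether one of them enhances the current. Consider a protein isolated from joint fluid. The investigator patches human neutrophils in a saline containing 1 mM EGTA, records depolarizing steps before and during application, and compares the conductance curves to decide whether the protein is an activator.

A quick reading of unchanged curves would label the protein inactive, although the saline may have used up the available response. External chelators can themselves favor Hv1 opening. The shift is around −40 mV in HEK293T cells, where it hides activation by albumin, but is much smaller in human sperm. Its size in neutrophils should be measured rather than assumed.

Prepare the working saline without chelator or added divalent ions. Determine the half-activation voltage in this saline, then with the protein, with 1 mM EGTA, and with both, keeping pH constant. Judge activation from the first pair and masking from how much of that shift is missing in the second.

An effect confined to the first pair is compatible with both zinc sequestration and direct action on a channel whose gating EGTA saturates. Resolve this in transfected cells. Preserved activation of H140A, a mutant with low zinc affinity, argues against sequestration. Altered responses in S3–S4 loop mutants suggest a contact, although H193 substitutions also disturb zinc binding. Verify association by FRET, including an unrelated protein of matching mass.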